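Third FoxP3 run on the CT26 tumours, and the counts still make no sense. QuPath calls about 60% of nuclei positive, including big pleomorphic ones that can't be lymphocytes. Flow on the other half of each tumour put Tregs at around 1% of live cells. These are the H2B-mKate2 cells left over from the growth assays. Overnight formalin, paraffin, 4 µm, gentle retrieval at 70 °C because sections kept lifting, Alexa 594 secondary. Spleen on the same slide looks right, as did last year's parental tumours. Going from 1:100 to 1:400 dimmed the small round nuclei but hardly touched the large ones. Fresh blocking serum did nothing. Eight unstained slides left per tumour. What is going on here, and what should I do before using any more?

The large nuclei are almost certainly tumour cells showing H2B-mKate2. It can survive paraffin processing, probably helped by your mild retrieval, and it overlaps Alexa 594. That explains the normal parental tumours and why dilution dimmed only the small nuclei, your likely Tregs.

1. Check without using a new slide. Look at an existing no-primary tumour control for red nuclei, and view a stained slide in green and far-red to see which is cleaner.
2. If you have no such control, dewax and retrieve one slide, add DAPI and image in buffer. Red nuclei without antibody confirm it, and you can then stain that same slide.
3. Pilot FoxP3 at 1:100 with an Alexa 647 secondary, keeping your retrieval, since the spleen works. Excite near 640 nm to minimise mKate2 bleed-through. Don't rely on hotter retrieval to kill the reporter, as you risk losing sections.
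4. If far-red still shows tumour nuclei, use Alexa 488 or HRP polymer with DAB.
5. In QuPath, detect on DAPI, set the threshold using spleen, and count FoxP3-positive, mKate2-negative nuclei. Expect the same order of magnitude as flow, though not an exact match.

Discard the three earlier counts, and bake the remaining slides for an hour at 60 °C to reduce lifting.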